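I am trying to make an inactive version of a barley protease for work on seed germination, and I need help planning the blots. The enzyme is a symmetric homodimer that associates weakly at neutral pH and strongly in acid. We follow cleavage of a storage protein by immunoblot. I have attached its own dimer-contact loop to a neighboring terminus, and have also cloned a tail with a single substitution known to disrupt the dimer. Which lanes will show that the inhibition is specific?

A cleavage blot reports how much enzyme is active, so a weak tail and a strong tail can give equally blank product lanes once both cover most sites. The uncovered share is 1/(1 + C/K), where C is the tethered loop's effective concentration and K is the free loop's dissociation constant. Tethering can make C so large that your substituted loop, facing an undamaged site, still shuts the enzyme down.

The essential extra lane is therefore a scrambled-loop fusion. Retain the linker and amino acid composition, but reorder the loop to misalign its contacts. Run substrate alone, unfused protease, native-loop fusion and scrambled fusion, with equal enzyme and incubation time. Treat the substituted loop as an optional weak competitor.

Run the set at every pH you will use. Acid may strengthen loop binding along with dimerization, so a control that passes at neutrality could fail there.

Specificity means that the native loop suppresses cleavage while the scramble matches unfused protease. If the scramble suppresses it too, add another scramble and a linker-only lane. The approach rests on one other protease, so replicate your blots.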